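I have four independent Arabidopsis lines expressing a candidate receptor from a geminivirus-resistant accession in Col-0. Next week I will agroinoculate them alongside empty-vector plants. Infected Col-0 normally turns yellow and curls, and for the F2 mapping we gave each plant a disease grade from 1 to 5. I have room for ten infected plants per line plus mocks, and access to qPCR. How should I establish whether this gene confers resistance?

Give every plant one score for yellowing and another for curling, and never add them or take the higher. A lone gene can lower virus tenfold or more and relieve one symptom while barely touching the other, which would then dictate your F2 grade.

Score blind against each line's mocks at about 10, 14 and 28 days. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. Test each symptom against the empty-vector plants with Mann–Whitney tests, corrected for multiple comparisons. Your lines need not look like the resistant accession.

Quantify viral DNA in young leaves and calculate control load divided by line load. Claim resistance if independent lines repeatedly carry less virus and have at least one milder symptom, reporting whatever persists as incomplete protection. Too little is known to predict which symptom will respond, so check which tracks load. Finally, confirm by a bacteria-free inoculation, because a receptor might simply hinder Agrobacterium delivery.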